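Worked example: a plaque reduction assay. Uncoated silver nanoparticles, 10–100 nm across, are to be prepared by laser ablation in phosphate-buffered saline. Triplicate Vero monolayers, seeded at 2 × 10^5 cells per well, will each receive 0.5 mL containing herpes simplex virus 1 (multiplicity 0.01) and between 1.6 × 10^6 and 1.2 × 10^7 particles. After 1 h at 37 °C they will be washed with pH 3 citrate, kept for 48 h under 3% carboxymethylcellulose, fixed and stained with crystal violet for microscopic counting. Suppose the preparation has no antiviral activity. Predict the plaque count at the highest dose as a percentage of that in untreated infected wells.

I need to ask what else the treated wells experience that could lower their count. The obvious candidate is silver toxicity, since damaged cells make fewer plaques and that would not cancel against untreated wells.

The top dose is only about 60 particles per seeded cell. A 50 nm silver sphere weighs roughly 0.7 femtograms, so 1.2 × 10^7 of them in 0.5 mL gives about 0.02 µg/mL. Even if all were 100 nm, I get only about 0.13 µg/mL. Toxicity in mammalian cells generally takes micrograms per millilitre over many hours, whereas this exposure lasts one hour and ends with a wash. Chloride also keeps free silver ion very low. I therefore don't expect appreciable cell damage.

The citrate wash and overlay apply to both groups, and I see no reason for so little silver to alter their effects. The PBS vehicle is benign over an hour, and its volume is easily matched.

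The inoculum is about 2,000 infectious units per well, so plaques may crowd and merge, particularly in small wells. That could hide a modest real inhibition, but with an inactive preparation both groups are equally crowded, and the undercount does cancel.

I predict a count of about 100% of that in untreated infected wells, within ordinary counting scatter, with intact monolayer between the plaques.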